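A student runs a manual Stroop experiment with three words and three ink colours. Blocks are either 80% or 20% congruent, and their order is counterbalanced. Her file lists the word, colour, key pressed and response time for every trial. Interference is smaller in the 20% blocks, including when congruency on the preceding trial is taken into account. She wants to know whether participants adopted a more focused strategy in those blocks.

**1. Why does her analysis not yet establish a change of strategy?**

Seeing a word brings back the response from its most recent appearance, often several trials earlier. Responding is quicker if that response is correct again, and previous-trial covariates miss much of this benefit.

With k colours and congruent proportion p, the chance of a match is p on congruent trials and (1 − p)/(k − 1) on incongruent trials. Her gaps are 0.8 − 0.1 = 0.7 and 0.2 − 0.4 = −0.2. Matching alone therefore creates an interaction of about 0.9 times the matching benefit.

**2. How should she reanalyse the file?**

- Before any exclusions, she finds each word's latest earlier occurrence within participant and block, regardless of colour or lag.
- She sets `match` to +0.5 if the response then equals the response required now, and −0.5 otherwise.
- She codes congruency as ±0.5 for that occurrence (`last_cong`), the previous trial (`prev_cong`) and the current trial (`cong`).
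- She removes each word's first appearance per block, and trials with an error at any of those three points.
- She tests whether block position moderates the interaction and, if so, analyses first blocks separately.
- She fits a multilevel response-time model with `cong * block_type`. On identical trials, she separately adds `cong * prev_cong`, `match` and `cong * last_cong` (retrieved control states), tracking the block interaction and its confidence interval.
- She fits both retrieval accounts together, then drops each and compares fit, since either alone can absorb the effect.

**3. What may she conclude?**

If `match` removes the interaction, retrieving the latest episode is a sufficient explanation, although control could still appear in designs with unbiased diagnostic items. If some interaction remains, her design cannot distinguish control from contingency learning. Nor can she fully separate the retrieval accounts, because two congruent occurrences of a word always share a response. The evidence is limited and differs between labs, so she should check whether her interaction actually shrinks by roughly 0.9 times her estimated matching benefit.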